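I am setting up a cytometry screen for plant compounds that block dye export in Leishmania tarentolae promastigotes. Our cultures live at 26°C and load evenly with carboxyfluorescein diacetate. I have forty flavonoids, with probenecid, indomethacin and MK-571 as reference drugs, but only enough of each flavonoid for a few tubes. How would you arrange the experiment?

Most people would start by screening everything at the culture temperature. That could discard real inhibitors, because controls that export slowly stay almost as bright as blocked cells. In Trypanosoma cruzi epimastigotes, moving from growth temperature to 37°C can multiply the responding fraction severalfold. The evidence comes from one strain of another species, so test the idea with your reference drugs first.

Run matched sets at 37°C and 26°C, titrating around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571. Load one million cells with 5 µM dye for 30 minutes, reserve some on ice, then spin and allow 30 minutes in prewarmed, dye-free medium. Keep drug and temperature constant across both stages, and chill before reading.

Gate at each vehicle control's 95th percentile and subtract its positive percentage. Use the reserved cells to rule out unequal loading, and check viability in all warm tubes, especially with this lizard parasite.

Screen at 37°C if separation improves and cells stay healthy, then retest hits at both temperatures. Do not choose by MK-571 alone, since it can show up under conditions that hide weaker blockers.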